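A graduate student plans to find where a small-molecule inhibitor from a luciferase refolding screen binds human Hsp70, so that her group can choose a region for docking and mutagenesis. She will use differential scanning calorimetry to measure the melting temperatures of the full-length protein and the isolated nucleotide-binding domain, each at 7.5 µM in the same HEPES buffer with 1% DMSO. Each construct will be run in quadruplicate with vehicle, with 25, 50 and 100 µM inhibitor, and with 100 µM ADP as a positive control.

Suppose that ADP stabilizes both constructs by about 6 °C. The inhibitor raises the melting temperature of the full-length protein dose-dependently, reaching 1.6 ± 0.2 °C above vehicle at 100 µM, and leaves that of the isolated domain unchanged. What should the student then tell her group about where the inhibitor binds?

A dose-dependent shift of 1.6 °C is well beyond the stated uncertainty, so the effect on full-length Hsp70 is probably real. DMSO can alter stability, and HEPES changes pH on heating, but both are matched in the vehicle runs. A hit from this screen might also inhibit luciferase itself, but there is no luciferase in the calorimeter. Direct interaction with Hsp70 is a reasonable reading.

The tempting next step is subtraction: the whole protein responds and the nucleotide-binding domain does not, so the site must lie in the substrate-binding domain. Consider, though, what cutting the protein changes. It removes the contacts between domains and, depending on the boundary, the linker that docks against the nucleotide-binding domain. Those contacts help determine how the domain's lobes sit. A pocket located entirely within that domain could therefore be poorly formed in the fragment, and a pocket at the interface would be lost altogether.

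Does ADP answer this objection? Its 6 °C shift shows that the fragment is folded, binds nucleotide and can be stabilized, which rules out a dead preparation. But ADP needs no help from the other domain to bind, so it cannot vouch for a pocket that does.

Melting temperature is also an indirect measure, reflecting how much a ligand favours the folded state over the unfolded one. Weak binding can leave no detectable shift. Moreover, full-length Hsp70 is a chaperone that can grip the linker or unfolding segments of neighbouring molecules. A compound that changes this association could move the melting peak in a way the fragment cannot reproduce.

Before weighing these locations, she should ask what a compound with no particular site would do. Hsp70 recognizes hydrophobic material through the very domain she removed. At 100 µM, a screening hit might coat such surfaces as a detergent would, giving a small, reproducible, dose-dependent shift in the full-length protein alone. Her whole result could therefore be nonspecific.

The distinguishing evidence is saturation. One site should fill at about one molecule per protein, whereas loose sticking tends to keep growing. She should titrate the inhibitor by surface plasmon resonance, as far as solubility allows, and look for a plateau of plausible size. Alongside this, she should scan both constructs with concentration-matched CHAPS. Labs find that detergents can raise or lower melting temperatures, so the background has to be checked in her own buffer.

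For now, she should report a domain-dependent interaction with no demonstrated specific site, and advise against choosing a region for docking. Questions about interfaces or altered self-association can wait until she has shown saturable binding.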